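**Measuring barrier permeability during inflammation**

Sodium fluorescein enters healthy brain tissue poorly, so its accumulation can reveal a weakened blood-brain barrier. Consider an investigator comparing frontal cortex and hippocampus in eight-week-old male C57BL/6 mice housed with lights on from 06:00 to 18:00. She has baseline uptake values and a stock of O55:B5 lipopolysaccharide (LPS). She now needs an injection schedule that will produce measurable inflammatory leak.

She should administer 2 mg/kg intraperitoneally at 19:00 on two consecutive days and assay fluorescein entry at 19:00 on the third. Adjusting a single injection may never succeed, because 3 mg/kg tends to produce little leak, whereas 5 mg/kg begins to kill animals. The smaller, repeated dose can yield dependable leak with almost no mortality. Because the evidence is narrow and findings vary among laboratories, she should first verify, in a small group, that treated mice survive and take up more tracer than time-matched vehicle controls.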